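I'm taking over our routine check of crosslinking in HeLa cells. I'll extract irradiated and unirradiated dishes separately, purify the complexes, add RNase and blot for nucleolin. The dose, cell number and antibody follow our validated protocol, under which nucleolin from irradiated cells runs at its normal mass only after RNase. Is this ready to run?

I'm equating a whole band with one form of a protein, which overstates that form if others contribute much. DNA yield from freshly harvested Eimeria parasites misleads that way, probably because host and bacterial DNA comes along. In phase separation, UV increases recovery of free protein, so enrichment over a separate control can mimic binding.

For that to matter, free nucleolin would have to make up an appreciable part of my band. But free protein runs at its normal mass without RNase, and under these conditions no such band appears. The direct test already assigns essentially the whole signal to RNA-linked nucleolin. I'll run the check as written and read the band as crosslinked protein.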